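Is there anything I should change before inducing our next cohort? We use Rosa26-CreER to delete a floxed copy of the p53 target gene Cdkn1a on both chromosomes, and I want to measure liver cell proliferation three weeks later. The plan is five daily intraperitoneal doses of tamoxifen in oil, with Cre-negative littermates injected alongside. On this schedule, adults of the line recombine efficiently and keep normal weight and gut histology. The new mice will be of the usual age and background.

Your schedule can stay as it is.

There is a p53-pathway line for which I would answer differently. When Rosa26-CreER switches both Mdm2 copies to I438K in adult mice, intraperitoneal tamoxifen in sunflower oil damages the gut and drives weight loss to humane endpoints. Subcutaneous delivery of equal doses switches that allele efficiently and spares the gut. So when mice with a stress-sensitizing allele fall ill around induction, you should compare routes in mutant littermates before calling the genotype lethal, however well the injected controls look.

What settles your case is that your induced mutants already keep their weight and normal gut histology on this exact schedule, with good recombination. That evidence comes from animals that have both the mutation and the injections, so there is no illness to explain. Sharing a pathway with Mdm2 is no reason to drop a route your line tolerates.

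Inject both groups intraperitoneally, monitor them as you normally do, confirm deletion in the liver, and score proliferation at three weeks.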